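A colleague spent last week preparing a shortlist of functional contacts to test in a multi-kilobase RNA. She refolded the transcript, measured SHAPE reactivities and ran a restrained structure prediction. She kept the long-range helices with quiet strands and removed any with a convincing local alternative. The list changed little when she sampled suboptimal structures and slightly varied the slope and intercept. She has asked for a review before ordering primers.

The shortlist is stable, but it may be incomplete. Every run used the same reactivities and therefore favored the same dominant in vitro conformation. Strands that meet only transiently, or with a protein's help, can be exposed or paired locally in that conformation. Her two filters would discard exactly those candidates.

I recommend adding a full-length fold with the SHAPE data left out. Both folds should include suboptimal sampling and permit pairing over any distance. She should sort the helices into shared, SHAPE-only and thermodynamics-only sets, rank each separately by pairing probability, and give each about a third of the tests. Neither filter should be applied to the thermodynamics-only set. The SHAPE-only set still deserves its share, because restraints can also uncover real helices.

Support for this procedure is limited, and its false-positive rate is unknown. She should accept a pairing when the compensatory double mutant clearly outperforms both singles and their product, all scaled to wild type. Partial rescue counts. Contacts absent from both folds remain possible, particularly pseudoknots.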